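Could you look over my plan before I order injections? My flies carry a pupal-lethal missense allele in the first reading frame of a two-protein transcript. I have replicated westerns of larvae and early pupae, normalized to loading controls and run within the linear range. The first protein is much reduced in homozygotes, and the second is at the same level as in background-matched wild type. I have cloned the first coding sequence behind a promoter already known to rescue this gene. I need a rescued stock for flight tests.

Go ahead with the construct you have. A point mutation in a shared message can deplete both of its products, and then a single-gene rescue may survive while still lacking enough of the second protein. That is why an uncharacterized allele calls for both coding sequences. Your blots show that this allele spares the second protein, so there is no deficit for an extra coding sequence to correct.

1. Insert the construct at a defined landing site, and keep an empty-vector insertion at that site as a control.
2. Cross it into the mutant line, keeping the genetic background matched to your wild type.
3. Confirm that homozygous mutants carrying it regain the first protein and reach adulthood. Score every emerging adult before choosing flies to test.
4. Compare wild-type flies with zero, one and two copies to see whether the transgene has effects of its own.
5. Test rescued and wild-type flies for flight at the same age and temperature.

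If the rescued flies perform like wild type, the stock is ready to use.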